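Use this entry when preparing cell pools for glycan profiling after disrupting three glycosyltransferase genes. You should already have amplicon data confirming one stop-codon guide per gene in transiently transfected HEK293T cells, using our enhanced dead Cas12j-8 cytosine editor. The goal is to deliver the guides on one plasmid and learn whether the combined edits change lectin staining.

Editing from plain three-spacer arrays roughly matches single-guide editing in this system, even though Cas12j requires active RuvC for processing in vitro.

1. Clone three repeat-spacer units under U6 without tRNAs. Omit the HDV ribozyme as well, because editing persists without it.
2. Sequence array, single-guide and mixed-plasmid transfections at matched editor and total guide DNA, because experience is limited and a poorly edited gene would confound staining.
3. Proceed to staining if the array keeps pace with the mixture. Reserve processing elements for an array that falls behind, since they lengthen the construct.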